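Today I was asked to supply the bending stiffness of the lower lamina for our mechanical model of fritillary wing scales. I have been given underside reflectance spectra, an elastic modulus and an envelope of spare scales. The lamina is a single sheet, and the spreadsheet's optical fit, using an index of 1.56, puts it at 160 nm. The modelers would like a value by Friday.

Ordinarily I would put the fitted thickness straight into the plate formula, but that thickness is probably too large. Lamina peaks and troughs tend to appear 40–80 nm redward of what sections predict, and a fit absorbs this as an extra 20–25 nm. I can't blame the sections, because slight tilt hides only about a nanometer and allowing for metal coating widens the mismatch.

My provisional thickness is therefore 135–140 nm. Stiffness is D = Ed³/[12(1 − ν²)], with modulus E, thickness d and Poisson's ratio ν. Because of the cube, using 160 nm would overstate it by half or more.

The shift is unexplained and reports from other labs are uneven, so I need to verify it here. I'll record spectra from spare scales of several thicknesses, then section them and take at least twelve edge-on readings over three scales per group, keeping cover and ground scales apart. I'll fit a thickness offset, test it on reserved specimens, and subtract it before cubing. Until then, the modelers get a provisional range based on 135–140 nm.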